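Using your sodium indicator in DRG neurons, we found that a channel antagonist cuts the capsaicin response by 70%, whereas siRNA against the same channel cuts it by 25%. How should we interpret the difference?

The likeliest explanation is incomplete knockdown, so the two results are quite compatible. An antagonist reaches nearly every cell within minutes, whereas siRNA enters DRG neurons unevenly and existing channel protein can persist for days. A strong capsaicin stimulus can also drive a nearly full sodium signal through the remaining channels. I wouldn't read either percentage as the channel's exact contribution.

Start with the single-cell responses, if you have them, ideally alongside a transfection marker and staining for the channel. A mixture of silent and normal neurons suggests patchy delivery, while a modest reduction throughout suggests residual protein. Compare the proportion responding as well as the amplitude, because analysing only capsaicin responders discards your best knockdowns and understates the effect.

Next time, compare targeting and non-targeting siRNA at 72 to 96 hours, each with and without antagonist. Use submaximal capsaicin, around 100 nM, once per coverslip to avoid desensitisation. Finish with 5 to 10 µM gramicidin to check that the responses were below the indicator's ceiling. If plenty of protein remains and the antagonist removes the residual response, incomplete knockdown fits.

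The second possibility is that the antagonist has another target, which becomes more likely if it still works when the protein is largely gone. Capsaicin depolarises these neurons, so some sodium enters through voltage-gated channels, which the drug might also block. Try a chemically unrelated antagonist. If your target is TRPV1, a selective blocker should essentially abolish the response, so 70% suggests incomplete block, and capsazepine in particular has off-target effects at micromolar concentrations. If your target is downstream of TRPV1, a residual signal is expected because TRPV1 itself admits sodium.

Should knockdown stay poor, move to viral shRNA or knockout neurons. For now, provided the 25% holds across independent preparations, you can report that both approaches support the channel's involvement.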